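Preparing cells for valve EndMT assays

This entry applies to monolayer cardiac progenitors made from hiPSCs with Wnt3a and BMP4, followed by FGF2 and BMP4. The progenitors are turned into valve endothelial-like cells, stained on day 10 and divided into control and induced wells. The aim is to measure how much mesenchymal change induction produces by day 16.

1. On day 4, replate on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165. Include 10 µM Y27632 for one day to aid survival.
2. Renew E6 and VEGF every other day until day 10, adding no BMP4, TGFβ1 or FGF2. Cells specified with BMP4 and TGFβ1 can later turn mesenchymal unprompted, probably because both promote EndMT. This makes induction look weak.
3. Measure yield by flow cytometry, since other progenitors may respond poorly. Expect about 85–90% PECAM1-positive cells.
4. Keep controls in 100 ng/mL VEGF through day 16, because lower doses are unproven. For induction, replace VEGF with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.
5. Compare both arms with day-10 cells, because low starting ACTA2 cannot establish stability. Controls should retain cobblestone shape, PECAM1 and nuclear NFATC1, without markedly increased COL1A1, POSTN, CDH2 or TWIST1.
6. Stain uninduced cells over time for each new line. The recipe rests on one line, and outcomes and drift timing vary among labs.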